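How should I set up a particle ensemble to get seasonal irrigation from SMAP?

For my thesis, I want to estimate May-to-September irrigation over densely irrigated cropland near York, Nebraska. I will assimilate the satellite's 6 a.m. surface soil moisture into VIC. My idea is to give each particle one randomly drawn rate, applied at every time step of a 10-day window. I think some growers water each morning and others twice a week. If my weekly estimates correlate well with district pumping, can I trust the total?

No, because the correlation can be excellent while the total is far too high. In VIC simulations of this setting, pulses leave wetter soil at 6 a.m. than the same water delivered at every time step, so your method will favour particles carrying too much. Expect an excess of roughly 50% for daily morning watering and 33% for twice-weekly watering. Reduced evaporation may contribute, though the morning effect could largely reflect seeing freshly wetted ground.

1. Put most of your effort into learning the watering hours and days, for example from growers or pump records. Have the particles irrigate at those times and vary their amounts. In these simulations, that removes most of the bias, usually leaving no more than about 15% with realistic satellite noise and sampling.

2. Measure the effect in your configuration, since different labs get different results. Apply one seasonal total continuously, then on each plausible schedule, and average the moisture at your overpass times. Add a continuous run with another total and calculate S = change in mean moisture/change in irrigation. If the response is about linear, each schedule's error is (its mean moisture − the equal-water continuous mean)/S.

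3. Lengthen your windows to about 24 days. This lowers the bias caused by noise, but you will still need the right schedule.

4. Compare VIC with SMAP over similar rainfed land. Offsets often exceed 0.01 cm³/cm³, enough to shift your total by more than 20%. Noise can also push estimates upward, particularly where irrigation is below about four times rainfall, so a leftover excess need not mean your hours are wrong.

5. Choose what to report. If the errors in step 2 are acceptable for your thesis, the constant rate will do. If they are too large, report the total retrieved with the true schedule, or, if you cannot establish it, run the retrieval under every plausible schedule and give the range.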